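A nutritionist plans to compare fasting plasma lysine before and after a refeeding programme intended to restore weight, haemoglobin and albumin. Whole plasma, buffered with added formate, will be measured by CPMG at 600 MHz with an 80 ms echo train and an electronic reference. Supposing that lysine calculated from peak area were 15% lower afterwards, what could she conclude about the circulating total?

Model answer: The comparison uses a relaxation filter on samples whose macromolecule content may differ. Small molecules in fast exchange with large ones lose signal in such a filter, and their lines broaden correspondingly. More binding can thus resemble less substance.

If albumin rises, more lysine may be hidden. As binding can conceal up to half of it, a 15% fall would not establish depletion.

She should estimate each total from that spectrum's own linewidth. Using a protein-free standard matched for buffer, temperature and apodization, she finds the increase in half-height width of a resolved lysine line. From this she subtracts the increase for non-binding formate, removing the effect of shimming. Calling the remainder B, in Hz, she multiplies visible lysine by about 1 + 0.567B, the empirical factor for these settings. A fall that persists, and is confirmed in some methanol-extracted aliquots, would support a lower total.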